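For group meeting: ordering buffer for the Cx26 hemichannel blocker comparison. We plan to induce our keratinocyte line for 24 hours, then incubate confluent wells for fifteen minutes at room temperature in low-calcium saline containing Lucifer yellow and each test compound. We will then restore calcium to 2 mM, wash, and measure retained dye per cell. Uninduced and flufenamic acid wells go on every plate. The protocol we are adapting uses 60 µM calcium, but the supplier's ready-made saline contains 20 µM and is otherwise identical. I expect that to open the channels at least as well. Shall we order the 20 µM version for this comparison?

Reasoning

The first thing I need is where these concentrations sit on the calcium inhibition curve. Cx26 hemichannels are half inhibited at roughly a few hundred micromolar. Taking 300 µM and simple binding as a sketch, about 83% of the inhibition is relieved at 60 µM and about 94% at 20 µM. Both are near the plateau, so I expect similar or slightly greater uptake. A few micromolar of contaminating calcium would hardly move that, although leftover medium could add more, equally so with either saline.

Could the lower calcium damage the monolayer? Keratinocyte cadherin contacts need much more than either concentration for full adhesion, so the original protocol already loosens them. Fifteen minutes at room temperature, with no chelator mentioned, gives little opportunity for cells to lift, and calcium returns before the washes. Measuring dye per cell also makes modest cell loss fairly harmless.

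Next I wonder about dye entering by another route. Other connexins or damaged membranes could contribute, but the uninduced wells measure that background and flufenamic acid shows how much of the signal can be blocked. Spread through gap junctions could redistribute dye in confluent wells, yet it would do so at 60 µM too. Nor should an increase in opening of around a tenth push uptake into saturation if the original assay had reasonable range. It might shift apparent blocker potency slightly, but every compound faces the same buffer, so I see little threat to the comparison.

None of these effects looks large enough to matter, and I am fairly confident the channels will open at least as well. Yes, order the 20 µM version and run the comparison as planned.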